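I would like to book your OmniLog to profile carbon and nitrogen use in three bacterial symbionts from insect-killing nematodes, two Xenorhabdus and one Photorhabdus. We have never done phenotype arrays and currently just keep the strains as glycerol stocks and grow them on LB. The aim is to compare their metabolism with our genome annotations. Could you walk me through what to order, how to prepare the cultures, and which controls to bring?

I would start with a pilot, because the standard IF-0a fluid can inhibit Photorhabdus, and strains may not use inorganic nitrogen. Plan on 48 to 72 hours at 28°C, reading every 15 minutes.

Order PM1 and PM2A for carbon and PM3B for nitrogen. Three strains with three independent replicates need nine of each, plus about four of each for pilots and controls. You also need IF-0a, Dye Mix A, sterile swabs, reservoirs, sodium succinate, ferric citrate, mannose and Casamino Acids.

To prepare the cultures:

- Streak a week ahead on LB with 0.1% sodium pyruvate, kept dark. Check for primary-form colonies on NBTA indicator agar, since variants differ metabolically, then subculture for 48 hours.
- For Xenorhabdus, swab cells into IF-0a, avoiding agar, to 42% transmittance, then dilute sixfold. For PM3B only, add 20 mM succinate and 2 µM ferric citrate.
- For Photorhabdus, use ammonium-free M9 (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂, pH 6.8). Add 0.05% Casamino Acids for carbon plates or 20 mM mannose for PM3B. Adjust to 85% transmittance, then dilute 1:100.
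- Dispense 100 µL per well, with 1× dye.

Bring E. coli K-12 as a positive control and include a cell-free plate of each type. Well A1 is the built-in negative control.

The inhibition may not hold for every strain, so pilot both fluids with identical dye, cell density, mannose and Casamino Acids. Switch Xenorhabdus only if IF-0a is weaker. Then check that glucose on PM1 and glutamine on PM3B clearly exceed A1. If not, try B vitamins or 0.005% yeast extract, and glucose in place of succinate. Checking your annotations for biosynthetic gaps first will help you choose supplements and avoid mistaking an auxotrophy for a missing catabolic pathway.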